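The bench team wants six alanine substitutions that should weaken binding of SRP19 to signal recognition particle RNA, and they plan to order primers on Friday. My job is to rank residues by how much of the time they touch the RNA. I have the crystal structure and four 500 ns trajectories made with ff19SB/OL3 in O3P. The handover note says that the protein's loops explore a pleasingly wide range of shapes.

A quick occupancy ranking could discard the very residues that matter, because their loops may have fallen apart in the simulation. Polarizable O3P with ff19SB/OL3 can do that within 500 ns while the RNA still looks fine.

Before ranking, I'll calculate RMSD for the protein alone, inspect per-residue fluctuations and view the loops and termini. A high, broad distribution would suggest damage, whereas a narrow, shifted one might be relaxation. Only a few complexes support this concern, so I need my own controls.

Those will also supply the ranking. I'll run four 500 ns replicas each of two fixed-charge setups, ff14SB/OL3 with SPC/E and ff19SB/OL3 with OPC, restraining structural metals. I want both because OPC can itself erode interfaces and intricate RNA folds, particularly on extension to microseconds. I'll follow binding contacts and the contacts between the RNA helices over the entire run.

Then I'll score side-chain hydrogen bonds with identical cutoffs and nominate residues that rank highly in both setups. The primer order should wait for that.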